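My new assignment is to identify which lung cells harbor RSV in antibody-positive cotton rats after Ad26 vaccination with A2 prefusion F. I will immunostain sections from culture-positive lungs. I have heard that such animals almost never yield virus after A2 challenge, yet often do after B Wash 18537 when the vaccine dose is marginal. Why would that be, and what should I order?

The likeliest reason is antigenic mismatch between the A2 vaccine and a subgroup B virus, but B Wash may simply replicate better in lungs. I need not settle that, because the approach works under both explanations. Ten times more A2 would give me hardly any suitable tissue and would tend to add alveolitis.

I will give one intramuscular dose of 2×10⁵ particles, check week 7 antibodies, challenge intranasally with 10⁵ pfu of B Wash, and harvest on day 5. Roughly half should be seropositive and culture-positive, so I am ordering twenty animals to stain about ten.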